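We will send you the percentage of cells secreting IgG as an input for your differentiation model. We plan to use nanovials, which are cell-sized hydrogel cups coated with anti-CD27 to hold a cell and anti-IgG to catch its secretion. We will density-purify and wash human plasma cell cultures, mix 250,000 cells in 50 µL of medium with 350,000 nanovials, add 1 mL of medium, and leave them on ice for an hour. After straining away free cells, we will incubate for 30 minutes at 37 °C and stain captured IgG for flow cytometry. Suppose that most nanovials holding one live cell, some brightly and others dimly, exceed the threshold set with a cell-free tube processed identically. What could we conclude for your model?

A plasma cell secretes roughly 100 to 10,000 IgG molecules per second, so 1,000 is a reasonable working figure. Washing removes most IgG already in the culture, and ice nearly stops secretion. Even so, a residual rate of 0.1% from 250,000 cells for an hour gives about a billion molecules, or 2,500 per nanovial. Each minute spent warm during mixing could add up to 40,000 per nanovial, since most cells are then free.

The 37 °C incubation adds more. If 50,000 secreting cells are retained, each releases about two million molecules in 30 minutes, totalling around 100 billion. The cups are open, and IgG diffuses roughly 0.6 mm in that time, passing many neighbouring cups. If only a tenth escapes and is recaptured, each of the 350,000 nanovials gains about 30,000 molecules. Flow cytometry can typically distinguish a few thousand to ten thousand labels on such particles, so a nonsecreting cell could sit in a dimly positive cup. The cell-free tube contains no source of IgG and cannot reveal this background.

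Surface IgG could contribute tens of thousands of molecules on some cells, but that is small beside a true secretor's output and would affect only the dim group. Capture by anti-CD27 also restricts the denominator to CD27-positive cells, which matters if the culture contains many less differentiated cells.

The result would therefore not establish that most cells secrete IgG. Bright nanovials very probably hold true secretors, but there is a substantial risk that dim ones reflect IgG from other cells, inflating the percentage. The threshold should instead be set on empty nanovials from the same tube as the cells, which share that exposure and should already be present in the flow data. The model should receive only the fraction clearly above that background, labelled as a percentage of captured, live CD27-positive cells.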